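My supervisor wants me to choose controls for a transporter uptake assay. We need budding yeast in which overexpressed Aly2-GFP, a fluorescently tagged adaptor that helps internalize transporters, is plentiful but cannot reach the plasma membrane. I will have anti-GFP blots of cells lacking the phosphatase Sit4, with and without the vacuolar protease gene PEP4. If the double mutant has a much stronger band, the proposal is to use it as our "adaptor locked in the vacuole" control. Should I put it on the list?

These bands will come from broken cells, with every compartment mixed in one tube. Protein trapped in a vacuole and protein free in the cytoplasm will run to the same place, yet our control depends entirely on that difference.

In this very background, budding yeast without Sit4, PEP4 deletion brings overexpressed Aly2-GFP back strongly in the cytoplasm, and GFP does not collect in the vacuole. We could end up calling transporter uptake independent of Aly2 in cells whose cytoplasm is full of it.

I will document the location before designing the assay. That means photographing wild type, both single deletions and the double deletion, with vacuoles stained by 15 μM CMAC dye, and judging each cell separately. To describe any strain as holding undigested adaptor in its vacuoles, I would need to see it there, and to find free GFP near 27 kDa on blots only when Pep4 is present.

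Images will not tell me whether the recovered adaptor is active, but cytoplasmic protein is clearly not locked away. I am leaving this strain off the control list.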